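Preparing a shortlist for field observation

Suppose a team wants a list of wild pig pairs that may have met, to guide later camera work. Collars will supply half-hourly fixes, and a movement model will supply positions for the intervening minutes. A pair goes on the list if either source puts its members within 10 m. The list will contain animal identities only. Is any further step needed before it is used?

A list drawn hastily from interpolated tracks alone could omit pairs, because some wild pigs lose all their direct contacts with a partner on interpolation. Checking each pair for declines matters when predictions replace the raw results or when rates are reported.

Here, either source is enough for inclusion, so every pair found in the raw fixes stays, and no rate is being estimated. There is no loss to check for. Merge the two sets of pairs, remove duplicates, and pass the list to the camera team.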